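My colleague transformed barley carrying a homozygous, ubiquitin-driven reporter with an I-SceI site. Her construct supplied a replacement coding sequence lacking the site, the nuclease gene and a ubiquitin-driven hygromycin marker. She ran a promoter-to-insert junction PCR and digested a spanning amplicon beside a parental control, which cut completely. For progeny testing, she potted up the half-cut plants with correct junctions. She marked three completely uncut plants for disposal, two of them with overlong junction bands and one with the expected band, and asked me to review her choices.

Rescue those three and test them first. Losing both sites probably reflects the vigorous, early cutting that makes replacement heritable, and an overlong junction can be true targeting with end joining on one side. Her chosen plants resemble ideal heterozygotes, but the marker's promoter lets the donor recombine into that junction and integrate elsewhere. Changes that never reach the germline also fit. Those plants should get only leftover space. This preference rests on few events, and end joining alone can cause resistance, so she should check about twelve selfed offspring per plant for replacement homozygotes.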